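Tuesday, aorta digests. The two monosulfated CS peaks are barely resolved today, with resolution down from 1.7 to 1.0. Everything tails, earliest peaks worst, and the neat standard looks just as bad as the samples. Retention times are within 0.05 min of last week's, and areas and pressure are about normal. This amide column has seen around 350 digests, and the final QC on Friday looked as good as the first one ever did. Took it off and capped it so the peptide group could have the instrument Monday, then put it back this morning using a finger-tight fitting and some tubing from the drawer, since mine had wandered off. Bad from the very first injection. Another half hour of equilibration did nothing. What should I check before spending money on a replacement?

Your best bet is dead volume from the replacement tubing or fitting. Early peaks suffering most, with unchanged retention and pressure, points to broadening outside the column. Check these in order, injecting your standard after each:

- Remake the connections, especially the inlet. With flow off, push the tubing fully home and hold it there while tightening. Confirm that the fitting suits the port and pressure.
- Replace the drawer tubing, which may be too wide or badly cut. Use a short, factory-cut piece matching your original, typically 0.100 to 0.125 mm ID.
- Ask whether the peptide group changed the loop, detector plumbing or needle wash. Restore your acetonitrile-rich wash, since an aqueous one can distort HILIC peaks.

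If tailing persists, try the column on another instrument, and replace it only if it tails there too.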